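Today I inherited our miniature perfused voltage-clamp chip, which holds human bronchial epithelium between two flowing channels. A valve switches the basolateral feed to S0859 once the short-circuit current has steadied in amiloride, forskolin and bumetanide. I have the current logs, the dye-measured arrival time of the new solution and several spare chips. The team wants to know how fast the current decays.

Most people would fit an exponential from drug arrival. But S0859 briefly raises current in these cells, probably through calcium-activated chloride channels, which could masquerade as perfusion lag. The rise survives CFTR block, so I will time it on CFTRinh-172-treated chips and fit only beyond it.

To keep earlier points, I could add apical CaCCinh-A01, once I have shown that it abolishes the rise without reducing CFTR current. I will subtract the blocked response only if it comes back to baseline, because a lasting fall would be real inhibition.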